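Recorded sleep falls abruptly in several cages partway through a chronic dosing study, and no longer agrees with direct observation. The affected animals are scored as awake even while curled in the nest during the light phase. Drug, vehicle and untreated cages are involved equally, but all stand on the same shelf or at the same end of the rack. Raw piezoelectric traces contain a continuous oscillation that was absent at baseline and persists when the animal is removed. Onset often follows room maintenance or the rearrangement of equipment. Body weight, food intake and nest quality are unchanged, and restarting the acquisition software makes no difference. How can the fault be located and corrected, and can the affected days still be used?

The likeliest cause is vibration from a fan, pump or blower reaching the rack and masking the breathing signal. Electrical pickup comes second. Watch an empty cage's spectrum while switching off nearby equipment one item at a time.

- Vibration fades when the cage is lifted onto foam. Move the source, clear wall and hose contacts, or add isolation pads.
- Electrical pickup sits at 50 or 60 Hz, or an alias, and persists on foam. Reroute cables and use one ground.
- If neither fits, swap the shared amplifier or cable.

A narrow peak well clear of breathing (about 2 to 4 Hz) can be filtered out and the days rescored, after validating on clean recordings. If it overlaps or the signal clips, exclude those cage-days blind to treatment and report them as missing.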